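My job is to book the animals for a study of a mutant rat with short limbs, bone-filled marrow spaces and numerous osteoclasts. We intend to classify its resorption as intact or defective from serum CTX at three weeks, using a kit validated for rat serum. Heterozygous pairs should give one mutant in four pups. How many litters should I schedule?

Antibody cross-reactivity is no issue with a validated kit. Before calculating power, though, I notice that the groups differ in something besides function that could move the readout. Replication only makes such a bias more convincing. Silencing RNAs can look weak when their targets lie far along a fluorescent reporter, because leftover glow reflects position as well as potency.

My unwanted input is osteoclast abundance. It probably explains why mice with similar bones can have high CTX despite nearly inactive cells. For this rat that's only a suspicion, but I risk confidently calling a defect intact. Normalising to TRAcP 5b can't be trusted when its secretion might be impaired too.

I'll therefore budget for a direct assay: spleen precursors from both genotypes, differentiated on bone slices, with resorbed area divided by osteoclast count. Six mutants means about 24 pups, so roughly three litters, plus one for adapting the mouse culture conditions. If the mutant/control confidence interval straddles my preset margin, I'll add animals.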